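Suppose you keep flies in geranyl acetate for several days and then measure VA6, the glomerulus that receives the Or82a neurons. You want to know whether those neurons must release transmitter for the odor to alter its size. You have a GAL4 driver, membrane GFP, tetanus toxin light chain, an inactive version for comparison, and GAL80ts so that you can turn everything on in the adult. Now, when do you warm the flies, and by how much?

Most of you will say right away, thirty degrees, for a good long week. But this toxin can hurt axons. Young adults suffer most, and more heat means more toxin. Your glomerulus might fail to grow simply because its axons are falling apart. Will the inactive version catch that? No, because it removes the injury and the silencing together.

So think of heat as a dose, and be stingy. Raise the flies at seventeen degrees and leave them there for about eight days of adult life. Then give them just four days at twenty-seven and a half, with odor or air. Treat both genotypes alike, dissect around day twelve, and divide each volume by its own genotype's air median.

That recipe comes from one neuron class, and it may not prevent all damage, so pilot it. Look, blind, for beaded, broken or missing axons, and go older, cooler or shorter if you find them. Image projection neuron responses to confirm the block. And remember that waiting gives up any plasticity unique to very young adults.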